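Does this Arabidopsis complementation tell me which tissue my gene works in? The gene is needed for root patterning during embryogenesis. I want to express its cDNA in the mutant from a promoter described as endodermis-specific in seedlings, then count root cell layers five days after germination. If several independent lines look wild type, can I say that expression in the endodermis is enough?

Best answer: You first need to see that promoter in embryos, because that is when the pattern you are scoring is laid down. A promoter confined to one tissue in seedlings can be active in others earlier. Yours could supply the gene to vascular precursors, for example, and look perfectly endodermal by the time you count layers. Independent lines would not settle this, since they could all share that early activity.

Put a nuclear fluorescent reporter that stays in its cell of origin behind the exact fragment, matching the copy number of your complementing lines. Dissect embryos from the globular stage through maturity, starting earlier if your gene acts earlier, and image each one in full.

If signal stays in the endodermis and its precursors, rescue supports sufficiency of expression in that lineage. If it appears elsewhere, describe the rescue as compatible with an endodermal role and repeat it with a cleaner promoter, or analyze genetic mosaics.

I would make the reporter lines now and let the embryo images decide which promoter goes into the final experiment.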